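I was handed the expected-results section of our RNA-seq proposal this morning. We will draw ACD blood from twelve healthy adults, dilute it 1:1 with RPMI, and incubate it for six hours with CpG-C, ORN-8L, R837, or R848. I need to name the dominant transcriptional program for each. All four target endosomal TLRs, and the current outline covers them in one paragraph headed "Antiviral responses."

I should split them by chemistry, since receptor biology and PBMC data overpredict interferon in this matrix. For the oligonucleotides, CpG-C and ORN-8L, I will predict mainly IL-1/NF-κB genes, such as IL1B and IL6, with little or no interferon signature. For the small molecules, R837 and R848, I will predict interferon genes, plus inflammation for R848. Reports from different labs conflict, so I will check by titrating both oligonucleotides in matched blood and PBMCs, using R848 and IFN-α as controls and scoring the two programs separately.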